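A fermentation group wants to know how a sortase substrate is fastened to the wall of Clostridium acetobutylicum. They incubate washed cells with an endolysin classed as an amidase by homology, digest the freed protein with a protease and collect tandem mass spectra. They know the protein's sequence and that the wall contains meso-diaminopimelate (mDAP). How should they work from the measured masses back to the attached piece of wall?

Follow the molecule's history. Sortase joins the protein's threonine to a stem whose four positions normally hold L-Ala, D-Glu, mDAP and D-Ala. Release and proteolysis leave a peptide whose added mass, for unmodified residues, is:

Added mass = 71.0371 × Ala count + 129.0426 × Glu count + 172.0848 × mDAP count + 57.0215 × Gly count.

An amidase acting alone preserves position 1, giving 443.202 Da for four residues and 372.164 Da for three. But homology does not prove the cut, and washed cells still carry hydrolases. Removing L-Ala turns those values into 372.164 and 301.127 Da, so search both series.

Because 372.164 appears in each, even a perfect match cannot locate the alanine. Fragments can, because they remove residues from the ends. A stem beginning with Ala should lose 71.037 and 200.080 Da. One beginning with Glu loses 129.043 Da, leaving y ions shifted by 243.122 Da, and sheds its C-terminal Ala as 89.048 Da. Demand several concordant ions that the protein's residues cannot explain.

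Glu first is the likelier order for intact C. difficile digested with CD27L. That evidence is narrow, so let the fragments decide for this species.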